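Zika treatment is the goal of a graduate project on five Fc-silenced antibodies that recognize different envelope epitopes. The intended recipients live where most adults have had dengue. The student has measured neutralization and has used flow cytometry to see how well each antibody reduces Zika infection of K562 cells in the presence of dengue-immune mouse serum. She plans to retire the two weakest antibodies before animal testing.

**1. Why is it too early to retire them?**

Each candidate probably competes with cross-reactive serum antibodies for the virus. People and mice produce different mixtures of these, so weakness against mouse serum need not mean weakness against the antibodies her recipients carry.

**2. What should she measure next?**

She should titrate several dengue-convalescent human sera individually and use each where enhancement peaks. Virus meets serum for 30–45 minutes, then candidate for about as long, and finally cells. After 48 hours, she divides the infected percentage by that in serum-only wells. Smaller quotients mean stronger suppression. Ordinary neutralization assays contain no competing serum and can misorder antibodies that bind different sites.

**3. What would justify dropping a candidate?**

She could drop one that fails to protect mice given those same human sera, preferably from at least two donors, with serum doses piloted and controls behaving properly. This reasoning comes from limited dengue evidence and may not extend to Zika. She should therefore compare her quotients with animal outcomes before trusting any cell-culture threshold.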